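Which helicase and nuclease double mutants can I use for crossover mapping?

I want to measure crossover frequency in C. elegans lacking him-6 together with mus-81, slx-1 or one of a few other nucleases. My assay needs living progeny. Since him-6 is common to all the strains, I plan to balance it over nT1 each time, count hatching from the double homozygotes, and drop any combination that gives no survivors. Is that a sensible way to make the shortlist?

Best answer: You would throw out two strains that you can grow. Both mus-81; him-6 and slx-1; him-6 give no viable progeny from nT1 stocks, however many eggs you count. From hT2 stocks, expect around 15–20% hatching, which is poor but enough to propagate them.

For those two, outcross each mutation at least four times, keep him-6 homozygous, and put the nuclease mutation over GFP-marked hT2. Pick non-green offspring of green mothers and score their eggs. Stick to that first homozygous generation for measurements, as viability fluctuates afterwards. Check that the lines continue for several generations, and repeat with a second him-6 allele.

Your remaining nucleases may or may not follow this pattern. If one gives zero, note the stock and balancer, outcross it, and recover double homozygotes from balancer-free heterozygotes by genotyping. Compare about ten whole broods with those from the original stock, and see whether any hatchlings breed.

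Put mus-81 and slx-1 on your shortlist using hT2, allow for losing most eggs, and drop another combination only after it fails by both routes.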